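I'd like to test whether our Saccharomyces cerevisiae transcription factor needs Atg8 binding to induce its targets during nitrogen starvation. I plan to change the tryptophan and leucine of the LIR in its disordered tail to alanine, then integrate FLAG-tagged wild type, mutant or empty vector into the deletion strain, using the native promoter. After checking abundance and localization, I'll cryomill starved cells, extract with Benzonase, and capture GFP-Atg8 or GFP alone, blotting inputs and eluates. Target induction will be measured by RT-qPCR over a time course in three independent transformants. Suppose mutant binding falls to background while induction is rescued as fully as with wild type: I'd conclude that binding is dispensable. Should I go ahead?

I'll start with what the mutant protein faces once nitrogen runs out. It has to stay stable, reach the nucleus and recruit coactivators. Tryptophan and leucine in a disordered tail can belong to an activation domain as well as a LIR, so replacing them could weaken transcription for reasons unrelated to Atg8. That would cloud a loss of induction, but it cannot readily explain full rescue. Extra protein or greater nuclear accumulation could hide a defect, but you use the native promoter and check both.

Meanwhile, GFP-Atg8 is being lipidated and delivered to the vacuole, where it is cleaved to free GFP. Some bait will therefore be useless by harvest. However, that should affect both strains, the inputs will reveal it, and recovery of wild type above GFP alone would show that enough survives. Freezing and cryomilling leave the cells little chance to exit starvation, while Benzonase makes bridging through nucleic acids unlikely.

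On extraction, the complex is diluted and washed, so a weak remaining contact could fall apart and look like no binding. I can't exclude that entirely. Still, you are removing both residues that anchor the motif in Atg8's hydrophobic pockets, and if that interaction drove induction, I would expect a severe weakening to slow or reduce the response. Your time course should catch either. Deleting ATG8 would not settle this cleanly, because cells unable to recycle amino acids starve differently.

Finally, could another factor induce these targets regardless? The empty vector answers that, since rescue only has meaning where that strain falls short.

I would go ahead as planned. With the result you describe, I'd be fairly confident that the detectable, LIR-dependent binding is dispensable for inducing these targets under these conditions, with only a small risk that an undetected contact suffices.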